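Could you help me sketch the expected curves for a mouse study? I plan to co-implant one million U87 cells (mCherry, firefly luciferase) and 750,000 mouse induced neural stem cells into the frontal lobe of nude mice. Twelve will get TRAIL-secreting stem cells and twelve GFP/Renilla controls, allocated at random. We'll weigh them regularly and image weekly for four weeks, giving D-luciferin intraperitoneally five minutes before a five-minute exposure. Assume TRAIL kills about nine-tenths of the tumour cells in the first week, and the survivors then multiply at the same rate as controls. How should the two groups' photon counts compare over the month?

Your photon counts should follow the living U87 cells, since Renilla luciferase in the control stem cells does not use D-luciferin. Killing nine-tenths leaves a tenfold deficit, and equal growth rates afterwards preserve that ratio.

Light output does also depend on substrate delivery and tissue absorption, and five minutes after intraperitoneal injection is probably before the peak. However, both groups share the same reporter, site and timing. Differences in perfusion or absorption would have to approach tenfold to erase the effect, whereas distortions of roughly twofold or less are more plausible. They could shift the measured gap without changing the picture.

Late tumour burden could also matter, because one million U87 cells is a substantial inoculum. Large control tumours may become hypoxic and emit less per cell, and some mice may reach humane endpoints before week four. That would affect the last points while leaving the earlier separation clear.

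I would sketch both curves from the same starting value on a logarithmic axis. Controls climb, while the TRAIL group falls to about 10% of the control signal by day seven, dipping below its own baseline unless the cells would otherwise have grown tenfold that week. The lines then rise in parallel, about one log apart, through week four, perhaps narrowing slightly at the end. On a linear axis, the absolute gap widens. The treated tumours lag by about 3.3 doublings, or roughly 10 to 13 days for an illustrative doubling time of three to four days.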